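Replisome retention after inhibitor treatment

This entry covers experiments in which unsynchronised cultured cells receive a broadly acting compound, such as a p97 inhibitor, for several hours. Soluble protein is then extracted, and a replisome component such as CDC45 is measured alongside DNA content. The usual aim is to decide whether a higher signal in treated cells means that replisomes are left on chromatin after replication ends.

First establish that cells advance during treatment. Phase fractions reflect relative phase lengths, so a drug that slows the whole cycle can leave the DNA histogram unchanged. Six hours of p97 inhibition appears to act this way, and stalled forks hold CDC45 too.

1. Pulse parallel dishes with 10 µM EdU for 20–30 minutes before any drug is added. This order matters most, because it marks a group of cells whose progress you can follow.
2. Harvest one dish at once to define the starting point.
3. Wash the remainder to end labelling, and add inhibitor or vehicle.
4. Harvest at the midpoint, at the assay endpoint and when a pilot shows vehicle cells completing S phase. Several times help distinguish slow progress from arrest.
5. Stain for EdU, DNA and phospho-histone H3 to identify the cohort, its progress and mitotic cells.
6. For EdU-positive cells that have not divided, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Daughters are excluded because they would pull the mean down. Verify that the vehicle value rises from near 0.5 towards 1.
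7. Compare the increase between conditions, along with the labelled fractions at 4N or back in G1, which capture completion.
8. Compare mitotic fractions, and give separate dishes a final EdU pulse to measure current synthesis. Expect p97 inhibition to lower both.
9. Inspect the G2 gate, because p97 inhibition dims CENPF and yields smaller G2 nuclei.

With normal progress and synthesis, extra CDC45 in G2 supports failed unloading. With a lag, it may come from both stalled and terminated replisomes, even at equal DNA content. Confirm by depleting LRR1 or UBXN7, which can cause retention while sparing synthesis.

This guidance rests on human lines, with arrest outside S phase inferred from markers. Repeat the check for each line and dose, adjusting the timings as needed.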